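Dear Mira,

Glance at a trained mouse's choices and you might decide that it repeats its mistakes. Yet an attentive mouse tends to switch after an error. Spells of inattention, spent choosing one side, supply enough errors to overturn the pooled result. Any summary spanning different states can misdescribe the one you care about, which brings me to your plan.

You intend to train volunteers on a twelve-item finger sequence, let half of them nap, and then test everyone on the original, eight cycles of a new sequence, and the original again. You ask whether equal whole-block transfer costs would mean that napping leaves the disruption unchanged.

Your volunteers probably pass through different states too, first surprised and then adjusting. Gaze evidence puts the start of that shift within two or three cycles, and returning probably requires another. Here I'd expect shrinkage rather than reversal, with late transfer trials lowering the cost and early return trials raising the baseline. A real nap effect could vanish.

Unlike the mouse's lapses, your switches come at known times, so you needn't infer them with a model. Plot median correct reaction times cycle by cycle. Commit now to an early window, say two cycles, and compare it with the end of the preceding block. Test the groups on that initial cost, then separately on early-to-late adaptation and on recovery.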